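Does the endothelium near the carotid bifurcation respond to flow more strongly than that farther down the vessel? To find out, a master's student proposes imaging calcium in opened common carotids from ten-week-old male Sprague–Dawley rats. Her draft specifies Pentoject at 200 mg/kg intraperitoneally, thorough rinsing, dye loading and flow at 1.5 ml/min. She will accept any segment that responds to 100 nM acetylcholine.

**1. What should she expect when flow begins?**

She should expect very little signal. Killing rats with Pentoject nearly eliminates the endothelial Ca²⁺ response to flow in their excised carotids, and rinsing does not bring it back. She could wrongly conclude that both regions are insensitive to shear.

**2. Will her acceptance rule catch the problem?**

It will not, because roughly 90% of cells still respond to acetylcholine after Pentoject. An applied agonist tests only its own receptor and the steps that follow, so a segment can pass while its flow response is suppressed.

**3. What should she change?**

The euthanasia method matters most. CO₂ overdose leaves a normal flow response and is the default. Euthatal at 200 mg/kg intraperitoneally is a working alternative, even though it and Pentoject are both sodium pentobarbital. She should replace Pentoject with approved CO₂ overdose in her draft, then compare the two regions by applying flow first and acetylcholine afterwards.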